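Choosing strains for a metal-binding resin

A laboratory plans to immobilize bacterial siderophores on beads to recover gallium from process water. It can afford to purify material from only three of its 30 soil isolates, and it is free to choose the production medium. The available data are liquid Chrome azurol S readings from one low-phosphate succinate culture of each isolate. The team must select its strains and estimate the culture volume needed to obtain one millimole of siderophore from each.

Both decisions require knowing what each strain can yield. An excellent source may be nearly silent on succinate, just as another may be on glucose. The existing readings could therefore select the wrong organisms and greatly inflate the volumes.

First, culture washed cells of every isolate without added iron on 20 mM glucose and on succinate in parallel, adding a 5 mM benzoate series where resources permit. Compare about 70 mM phosphate with one-tenth strength on a subset, because phosphate restriction can double or nearly triple the volume required.

Assay on days 3, 5, and 9. Full-phosphate samples and blanks need at least fivefold dilution in water, with desferrioxamine B standards in correspondingly diluted medium. Convert (blank − sample)/blank at 630 nm to concentration and multiply by the dilution factor.

Select strains by their highest titers, and retain the conditions that gave them. The volume in liters is 1,000 divided by the micromolar titer, before purification losses. This estimate is rough because equivalents are semiquantitative. Before scaling up, confirm directly that the immobilized material captures gallium.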